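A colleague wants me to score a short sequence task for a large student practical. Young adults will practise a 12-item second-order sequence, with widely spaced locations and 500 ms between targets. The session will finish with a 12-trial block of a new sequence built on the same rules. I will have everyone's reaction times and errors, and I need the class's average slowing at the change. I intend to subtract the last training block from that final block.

A block average understates the initial cost whenever people recover during the block. That is a concern when a new sequence repeats many times, because anticipatory gaze can start moving towards it within two or three repetitions. It can move back as quickly when the original returns, and a return block that is still recovering inflates the baseline. In such a design I would plot reaction time by repetition and consider scoring the early ones separately.

Here the final block has 12 trials and the sequence has 12 items, so everyone sees it exactly once. There are no later repetitions to dilute the cost, and there is no return block in my baseline. The whole block is already shorter than the early window I would otherwise pull out.

One pass will be noisy for any individual and may include some surprise, but I need only the class's average slowing. I'll take each student's median correct reaction time in the final block, subtract their median in the last training block, and report the mean difference with its confidence interval.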